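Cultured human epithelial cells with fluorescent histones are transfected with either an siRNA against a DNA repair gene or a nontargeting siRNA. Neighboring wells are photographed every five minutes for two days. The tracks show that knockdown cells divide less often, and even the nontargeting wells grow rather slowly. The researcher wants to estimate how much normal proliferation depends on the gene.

The natural first move is to subtract the filmed knockdown's growth from the filmed control's. Consider what that contains. Let undisturbed controls complete g doublings, let knockdown cost d, and let imaging cost controls a and knockdown cells b. Then:

Filmed gap = (g − a) − (g − d − b) = d + (b − a).

Identical exposure does not make b equal a, since knockdown may leave cells more fragile. Slow controls suggest that imaging does carry a cost. Without filming, both imaging terms disappear. Therefore, grow matched, unfilmed wells of both transfections, count cells initially and finally, and estimate d from their difference in doublings.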